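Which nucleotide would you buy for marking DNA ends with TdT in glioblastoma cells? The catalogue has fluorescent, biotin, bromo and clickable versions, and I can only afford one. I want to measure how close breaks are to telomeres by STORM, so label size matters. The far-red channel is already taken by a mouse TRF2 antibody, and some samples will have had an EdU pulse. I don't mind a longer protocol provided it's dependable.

Buy AF568-dUTP and label overnight. It is the smallest label and avoids click detection, which would label the incorporated EdU along with your breaks. Ordinary TUNEL conditions can miss ends, probably because TdT adds natural dNTPs faster and leaves some tails dark, so keep the dye in excess.

1. Fix in 4% formaldehyde for ten minutes and permeabilize in 0.3% Triton for ten.
2. Label with TdT, 50 µM AF568-dUTP and 10 µM total dNTPs in cobalt-containing buffer for 12 hours at 37°C, dark and humidified.
3. Wash, block, do any EdU click and stain TRF2. Image in thiol buffer.
4. Include DNase, no-TdT and EdU-pulsed no-TdT controls, and register the channels with multicolour beads.

Detection efficiency is uncertain, so vary time and dNTPs until background-subtracted counts plateau while no-TdT stays low.

BrdUTP is an inexpensive, efficiently incorporated alternative (10 to 50 µM, one hour at 37°C, no acid denaturation). Many anti-BrdU antibodies also recognize EdU, so use clone MoBU-1, which does not. It is a mouse antibody, so get it conjugated to CF568 and apply it after finishing the TRF2 staining and blocking spare secondary sites with mouse IgG. The offset is roughly 10 nm, below typical STORM resolution.

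Biotin-dUTP with CF568 streptavidin is cheaper and smaller than antibody detection and avoids both cross-reactions, but requires blocking endogenous biotin.

TdT can also label natural telomeric overhangs and replication sites, so measure the untreated baseline before calling overlap with TRF2 damage.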